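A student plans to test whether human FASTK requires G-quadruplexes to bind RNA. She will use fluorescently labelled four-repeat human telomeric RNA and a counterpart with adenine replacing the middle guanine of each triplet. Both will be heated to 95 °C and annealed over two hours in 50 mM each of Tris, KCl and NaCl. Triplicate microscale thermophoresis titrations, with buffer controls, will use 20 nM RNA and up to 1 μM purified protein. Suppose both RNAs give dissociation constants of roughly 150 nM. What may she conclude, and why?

Her conclusion depends on whether the two RNAs really differ in structure. Replacing the middle guanine is a control inherited largely from telomeric DNA, and it relies on quadruplexes needing runs of consecutive guanines to build stacked quartets. RNA quadruplexes are generally more stable, and can form with only two quartets, so it is fair to ask whether the mutant could still fold.

Here, though, UUAGGG becomes UUAGAG in all four repeats. No adjacent guanines remain, even across repeat boundaries, and there are no spare G-tracts to substitute. To explain equal affinities through quadruplex binding, a large fraction of the mutant would have to adopt some unusual quadruplex, which is very unlikely. Assembly between strands is also disfavoured at 20 nM. Meanwhile, 50 mM potassium and slow annealing are ample to fold the original sequence, and the sodium won't prevent that. This RNA has the properties the control relies on.

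Could the titration make different affinities look alike? That happens when the labelled RNA is concentrated enough that the curve simply measures stoichiometry. At 20 nM, only about 10 nM protein is bound at the midpoint, assuming one site, which is small beside 150 nM. Her top concentration gives roughly 87% occupancy, so the plateau is somewhat extrapolated. That could blur a modest difference, but wouldn't conceal a strong structural requirement.

She may conclude that FASTK does not require a G-quadruplex to bind these RNAs in vitro, because it binds the folded telomeric repeat and a counterpart that should not form one about equally well, at roughly 150 nM. Circular dichroism would document the expected structural difference. The result doesn't establish that FASTK binds all RNAs equally, or whether the quadruplex stays folded once bound.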